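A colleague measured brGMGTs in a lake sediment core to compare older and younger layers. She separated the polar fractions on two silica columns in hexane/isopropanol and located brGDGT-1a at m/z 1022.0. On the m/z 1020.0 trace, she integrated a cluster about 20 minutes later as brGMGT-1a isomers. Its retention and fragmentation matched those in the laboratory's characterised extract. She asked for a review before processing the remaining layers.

Her search window is appropriate. Retention expectations need revising when this analysis moves to reversed-phase C18, where brGMGT-1a can appear within a minute after brGDGT-1a, although the behaviour of isoprenoid lipids would suggest looking earlier. She used silica with hexane/isopropanol, however, which is a normal-phase separation. A delay of around 20 minutes is expected there, and the matching reference and fragments support her assignment. She should keep the window, integrate the remaining layers consistently and normalise to her internal standard as usual.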